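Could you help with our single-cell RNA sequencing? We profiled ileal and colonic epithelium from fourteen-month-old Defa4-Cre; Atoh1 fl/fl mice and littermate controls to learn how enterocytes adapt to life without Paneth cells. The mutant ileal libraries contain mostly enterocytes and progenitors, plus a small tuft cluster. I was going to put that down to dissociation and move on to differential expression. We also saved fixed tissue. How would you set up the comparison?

Libraries like these can arise because the tissue really has lost most of its secretory cells. Your cross serves as a Paneth ablation model in young adults, but older animals lose small intestinal goblet and enteroendocrine cells too, while the colon is spared. Mutant crypts may accumulate after rare recombination in stem cells or reversion of recombined cells, although that explanation is untested. Your planned comparison could thus credit Paneth cells with the effects of losing mucus and gut hormones.

First, list the nominal target, Paneth cells, beside all the lineages that need Atoh1. Treat that whole second list as potentially missing wherever the driver is active.

Second, tabulate cell types by mouse and region. I would expect depleted Paneth, goblet and enteroendocrine clusters in mutant ileum. Colon should retain colonocytes, goblet, enteroendocrine and tuft cells, with no Paneth cells in either genotype.

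Third, consider your tuft cluster separately. Ileal tuft cells can form without Atoh1, so they cannot vouch for the model's specificity.

Fourth, and most important, stain the fixed tissue for lysozyme, MUC2, chromogranin A and DCLK1. Sections will distinguish true absence from loss during dissociation. Count cells per crypt-villus unit against littermates, using each mouse's colon as the positive control for everything except lysozyme, which needs control ileum. Add younger mutants with their own controls to find when the loss broadens. The evidence for this pattern is sparse and comes from animals overexpressing TNF, so your timing and completeness may differ.

Fifth, run differential expression with mice as replicates, and name the contrast for what the sections show. If the loss is broad, you are studying enterocytes in a secretory-depleted ileum alongside a colon with intact specification.

Finally, take your original question to validated mice aged about six to ten weeks. Confirm the key genes using Cre-activated diphtheria toxin A ablation, which kills recombined cells and should leave no mutant clones.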